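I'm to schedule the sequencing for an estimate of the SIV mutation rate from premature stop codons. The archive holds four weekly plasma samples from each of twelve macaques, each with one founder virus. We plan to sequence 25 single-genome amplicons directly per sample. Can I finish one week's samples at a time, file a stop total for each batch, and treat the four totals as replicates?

PCR error is the obvious worry, but direct sequencing of single-genome amplicons largely avoids it.

What bothers me is that I'd be revisiting one reproducing population and calling every sighting a new event. Anything that survives or gets copied between visits is then scored again. A stop should end its lineage, yet in hepatitis C some persist, probably because intact genomes in the same cell supply the missing proteins. I can only suspect this in SIV, but it would inflate the rate and make my replicates dependent. A stop recurring across weeks with the same linked mutations would support it.

So the batches can run separately, but the counting has to wait. I'll file animal, week, position and substitution for every stop. First I'll screen for APOBEC3 editing, which creates matching stops independently. Any affected sites get their own rate, with repeats merged only on evidence of common descent. Elsewhere, chance matches among 100 genomes are negligible, so I'll pool each animal's four weeks and count each identical stop once. The replicates will be the animals.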